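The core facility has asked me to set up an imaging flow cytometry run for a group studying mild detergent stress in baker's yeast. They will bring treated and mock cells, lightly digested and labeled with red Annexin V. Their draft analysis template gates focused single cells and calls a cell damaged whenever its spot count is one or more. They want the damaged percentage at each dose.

That gate would also catch healthy mothers, whose bud scars expose phosphatidylserine. I need a Calcofluor white channel and a mask that removes chitin rings but spares chitin spots, where wounds lie. I will report the percentage of cells retaining an Annexin V spot. The scar evidence is thin, so I will inspect mock images, switching to microscope stacks if rings are unresolved. A simple dye gate is no substitute, because rapid resealing apparently conceals most wounds. For confirmation, I will run DAPI on undigested cells with detergent, 20 mM EGTA, neither and both.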